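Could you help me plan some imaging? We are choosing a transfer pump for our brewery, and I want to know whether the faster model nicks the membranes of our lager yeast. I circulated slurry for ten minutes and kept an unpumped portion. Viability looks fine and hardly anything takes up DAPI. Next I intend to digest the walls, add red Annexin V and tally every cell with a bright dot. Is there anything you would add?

Yes, add Calcofluor white after the Annexin V, because even unpumped mothers can show dots at their bud scars.

1. Ignore dots on chitin rings, which are scars. Retain those on compact chitin spots, since wounds collect chitin too.
2. Compare the fraction of cells with a non-scar dot between portions.
3. Pump undigested cells in DAPI with and without 20 mM EGTA, alongside matching unpumped samples. Unless calcium is chelated, most nicks probably close before dye enters.

The scar signal is not widely documented, so look for it in your unpumped slurry first.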